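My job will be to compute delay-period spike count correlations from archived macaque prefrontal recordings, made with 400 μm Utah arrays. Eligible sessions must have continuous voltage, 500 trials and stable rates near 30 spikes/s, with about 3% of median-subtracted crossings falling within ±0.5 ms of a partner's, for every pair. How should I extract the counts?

I'll be correlating events from neighbouring sensors, and anything that sets off several together would masquerade as shared activity. On these arrays, background voltage can do that even after median subtraction, leaving waveforms looking fine. That is the reason for whitening before detection with a spike-free covariance.

But this inflation works through an excess of near-simultaneous crossings. My window is 1 ms wide, and 30 spikes/s times 1 ms gives 3% by chance. Eligible sessions therefore have no appreciable excess for whitening to remove.

I'll use the ordinary pipeline: high-pass at 300 Hz, drop dead channels, subtract the median, threshold, and correlate the delay counts across trials within each condition.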